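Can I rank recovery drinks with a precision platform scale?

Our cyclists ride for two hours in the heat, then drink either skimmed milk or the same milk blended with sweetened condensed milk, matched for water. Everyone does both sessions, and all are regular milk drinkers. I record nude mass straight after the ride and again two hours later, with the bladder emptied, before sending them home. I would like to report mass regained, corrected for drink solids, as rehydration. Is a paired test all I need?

Your scale cannot distinguish absorbed water from water sitting in the bowel. Hard riding can leave even habitual milk drinkers unable to absorb a large sugar load fully. The remainder holds fluid in the gut, which registers as regained mass at two hours and may leave as diarrhoea at home. This tends to favour the condensed milk blend, and pairing will not remove the bias.

Keep riders for at least four hours, collect urine and stool separately, and weigh both after each drink. Ask about later bowel movements as well. Half-hourly breath hydrogen is a useful addition: a climb of more than 10–20 ppm over baseline points to malabsorption, although it gives no volume.

Then take water consumed and deduct urine, sweat, respiratory loss and stool water, estimated as 0.75 to 0.90 times stool mass. Run your paired test on that balance, with zero stool for anyone who passed none, and show each rider. A ranking that switches within that range remains unsettled.

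Little has been published on this, so check any apparent winner against plasma osmolality and plasma volume.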